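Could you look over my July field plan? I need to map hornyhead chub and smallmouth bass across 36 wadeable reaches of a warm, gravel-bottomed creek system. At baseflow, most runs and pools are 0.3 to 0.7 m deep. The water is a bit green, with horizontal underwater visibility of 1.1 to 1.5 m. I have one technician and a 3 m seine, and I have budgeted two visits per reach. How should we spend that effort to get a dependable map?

I would spend it snorkeling. Both species swim in the open, where a small seine may find them only a third to half as often. Green water makes netting seem safer, but haze lowers seine detection too. Your depths also favor observers, whose detection improves down to about 0.4 m while the net gains nothing.

Lay out reaches of 100 to 200 m. In good daylight, confirm that visibility exceeds 1 m, then work upstream at about 2 m per minute, taking separate lanes where the creek is wide. Cover all wadeable habitat, walking and scanning wherever your mask will not submerge. Log clarity, depth, velocity and temperature on both visits. At some reaches, seine afterward as a local check.

Fit an occupancy model with logit detection depending on species, method, those four covariates and depth squared. Allow species, clarity and depth effects to differ by method. With per-visit detection p, your two visits miss an occupied reach with probability (1 − p)². Add visits if the uncertainty interval leaves that risk too high.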